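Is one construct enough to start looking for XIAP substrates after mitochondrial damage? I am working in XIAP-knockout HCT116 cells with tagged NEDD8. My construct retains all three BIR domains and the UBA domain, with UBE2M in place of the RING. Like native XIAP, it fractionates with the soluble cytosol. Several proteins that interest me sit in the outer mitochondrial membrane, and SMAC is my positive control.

Yes, go ahead with that design. Starting with several short fragments matters when the ligase is a multipass membrane protein, because keeping its membrane region can yield an expressed fusion with very little activity. Your ligase is soluble, and having candidates on mitochondria does not change that. Replacing the RING is the standard approach, and trimming away BIR domains would sacrifice substrate-binding sites. Do the ordinary check that total NEDD8 conjugates increase and that SMAC is modified after its release, then run your screen.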